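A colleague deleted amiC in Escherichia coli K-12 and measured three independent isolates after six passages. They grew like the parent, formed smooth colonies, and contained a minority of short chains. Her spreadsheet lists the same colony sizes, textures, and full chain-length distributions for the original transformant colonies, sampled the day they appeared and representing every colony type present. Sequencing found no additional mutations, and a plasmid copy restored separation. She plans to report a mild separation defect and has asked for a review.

The entries for the original transformant colonies are what make this result convincing. An amidase mutant examined only after repeated passage can look misleadingly healthy, since much of an initial defect can disappear within about five passages without a detectable suppressor. That concern applies when the starting phenotype is unknown or was worse. Here it was recorded in independent isolates, and it agrees with the later measurements, including the long end of the chain distribution.

She should go ahead with her working cultures. For each isolate, she should summarize growth relative to the parent, the fraction of cells in chains, and the distribution of chain lengths, treating the isolates as the biological replicates. The complemented strain belongs in the same figure, and the passage numbers belong in the legend. There is no reason to reconstruct the mutants or extend the passaging.

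Her conclusion stands for the traits she measured. Under these conditions, the deletion strains have a mild separation defect and no evident growth defect.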